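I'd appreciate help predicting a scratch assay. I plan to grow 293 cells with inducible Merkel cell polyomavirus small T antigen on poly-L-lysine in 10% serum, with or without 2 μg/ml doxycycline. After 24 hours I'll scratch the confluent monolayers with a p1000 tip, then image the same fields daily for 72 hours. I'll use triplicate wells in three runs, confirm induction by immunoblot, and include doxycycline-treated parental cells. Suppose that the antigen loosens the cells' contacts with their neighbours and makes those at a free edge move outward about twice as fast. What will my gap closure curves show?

I start with the cells at the scratch, since the final number is simply the area they leave uncovered. Loosened cells could float away instead of crawling inward, and 293 cells lift easily. But the supposed change affects contacts between neighbours, while poly-L-lysine helps hold cells to the dish. Loss would have to cancel a doubling of edge speed to erase the effect, which seems unlikely with gentle rinsing.

Next, the cells that stay attached may enter the gap singly. If I traced only the continuous sheet, I would leave those out and understate their movement. Measuring total cell-free area, relative to each field's starting gap, handles most of that.

They will also divide in 10% serum, helping to fill both gaps and replenish the monolayer behind the front. That could change the ratio between the curves, but reversing their order would take a substantial growth penalty from the antigen, which nothing here suggests. Parallel cell counts would show its contribution.

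I therefore expect the induced cells to close the gap faster, with a more ragged edge and an early slope up to about twice that of uninduced cells. Doxycycline-treated parental cells should resemble the uninduced ones. As a rough illustration, a 1 mm gap with edges advancing at 5 versus 10 μm per hour would be about 25% versus 50% closed at 24 hours, and 50% versus nearly closed at 48. I would compare those time points, because the curves will converge once the induced gap has shut.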